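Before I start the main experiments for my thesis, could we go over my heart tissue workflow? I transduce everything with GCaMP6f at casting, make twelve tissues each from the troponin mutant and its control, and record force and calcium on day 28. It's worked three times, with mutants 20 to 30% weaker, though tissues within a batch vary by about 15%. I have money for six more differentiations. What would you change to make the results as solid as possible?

The main thing I'd add is sensor-free tissues. GCaMP buffers calcium throughout culture, which can weaken controls while partly rescuing mutants, so its effects needn't cancel. Your deficit could be understated, though a troponin mutant might show no bias or the opposite.

Split each batch into untransduced, dose-matched empty-vector and GCaMP arms, ideally eight tissues each per genotype. Report the deficit from untransduced tissues. Compare mutant/control force ratios across arms, and absolute forces to see which genotype moved. Drop the extra arms only once the confidence interval for the genotype-by-vector interaction on log force excludes meaningful distortion. Cross-check calcium in sensor-free tissues by measuring force first and then briefly loading Fura-2.

Use an isogenic control and ideally two or three independent clones per genotype, always running mutant and control side by side. If six differentiations means three per genotype, prioritise a second clone.

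Treat the differentiation as your experimental unit, using paired batch means or a mixed model. With 15% variation, twelve tissues give a standard error of about 4% and eight give about 5%, so larger arms buy little. Check your power using the variation in effect across your three pilots.

Record at 37°C with fixed stretch, bath calcium (about 1.8 mM) and pacing (1 to 2 Hz). Match cardiomyocyte purity at casting, ideally above 80% by flow cytometry, and report force per cross-sectional area too, since fewer myocytes or thinner tissues can mimic weakness.

Set exclusion rules beforehand, analyse blind, and finish with a force versus calcium curve before freezing tissues for troponin protein measurements.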